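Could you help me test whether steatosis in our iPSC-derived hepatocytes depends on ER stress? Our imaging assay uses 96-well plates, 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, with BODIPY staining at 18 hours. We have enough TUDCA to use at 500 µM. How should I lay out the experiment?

Your assay drives one readout with two inputs, and one is strong enough to give a large signal alone. Relieving the other then leaves most of the signal standing, so a real contribution can escape notice.

Here the fatty acids supply over half the lipid signal without thapsigargin. The combined stress may also overwhelm the chaperone, though that is untested. You could easily dismiss ER stress by mistake.

In these cells, 200 µM palmitate can completely mask a TUDCA rescue that is visible at 0–50 µM. Keep the oleate and run 0, 50, 100 and 200 µM palmitate. At each level, include fatty acids with and without thapsigargin, each with and without TUDCA pretreatment. Add carrier, TUDCA-only and thapsigargin-only controls. Subtract the matched fatty-acid-only value to find what thapsigargin adds, and judge rescue of that increment primarily at the two lowest loads.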